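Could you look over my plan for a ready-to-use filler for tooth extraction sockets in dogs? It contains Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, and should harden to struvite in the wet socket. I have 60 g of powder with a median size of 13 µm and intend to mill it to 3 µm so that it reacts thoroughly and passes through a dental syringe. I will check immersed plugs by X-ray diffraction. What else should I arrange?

Keep most of that powder out of the mill. Your paste must draw in its water from outside, and struvite needs six crystal waters, whereas dittmarite needs one. All-fine powder can give almost no struvite, forming dittmarite instead with no gain in conversion. Narrower pores and an early hard skin probably restrict water entry, even in socket-sized plugs.

Use the 13 µm powder as your reference. If it handles poorly, wet-mill a portion in ethanol to 3–4 µm, dry it, and combine one part with three parts coarse. This blend can inject much more easily than either powder alone, probably because better packing frees glycerol for flow.

Hold salt content and powder-to-liquid ratio constant, and measure plateau force in your dental syringe. After three and seven days in water at 37 °C, quantify struvite, dittmarite, newberyite and residual powder by Rietveld refinement. Fines improve cohesion but cost struvite, so accept the smallest workable amount.

Repeat these checks after storage, since the paste can stiffen. The evidence is limited to one recipe, and more struvite is not proven to improve healing.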